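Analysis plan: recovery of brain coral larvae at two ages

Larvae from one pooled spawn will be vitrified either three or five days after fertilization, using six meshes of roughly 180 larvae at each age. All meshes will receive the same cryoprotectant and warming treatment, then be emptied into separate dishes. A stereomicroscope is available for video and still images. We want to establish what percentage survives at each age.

The primary result will pair swimmer counts with body volumes. Larvae can apparently fracture during vitrification and warming into pieces that pass for small healthy larvae. Counts alone could then exaggerate recovery two- to threefold and favor whichever age breaks more readily. Support for this is narrow, so we will examine it at both ages.

1. Each mesh's exact load, N, will be recorded before cooling. Each age will have its own untreated and cryoprotectant-only controls, because volume changes with development.

2. Dishes will be filmed 24 hours after warming, allowing overnight deaths to occur before scoring.

3. The count S will include only forward swimmers shaped like controls. Spinners, motionless bodies and ragged pieces will be excluded regardless of ciliary beating.

4. About 100 swimmers per group, chosen without regard to size, will be photographed with a stage micrometer. Each will sit in at most 1 µl of seawater, under a flat meniscus, in a 2 mm hole punched through two layers of electrical tape on a slide.

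5. Fitted ellipses will give oblate spheroid volumes, V = (4/3)πb²c, with b and c equal to half the major and minor axes respectively.

6. Histograms and medians will be compared with controls before the ages are compared with each other. A strong downward shift that cryoprotectant alone does not explain will indicate probable fragmentation, especially if bodies outnumber N. Lower totals will not exclude it, as mortality can conceal splitting.

7. We will tabulate 100 × S/N beside the treated-to-control median volume ratio. Wherever sizes have shifted, the percentage will be termed swimmer yield and read as an upper bound on whole-larva survival.

Two unvalidated analyses will be exploratory. We will recount swimmers above the fifth percentile of control volume, then vary that threshold, since fragments and whole larvae overlap in size. We will also estimate swimming tissue recovery as 100 × (S/N) × (mean swimmer volume/mean control volume). Small swimmers may still settle, which will require a separate assay.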